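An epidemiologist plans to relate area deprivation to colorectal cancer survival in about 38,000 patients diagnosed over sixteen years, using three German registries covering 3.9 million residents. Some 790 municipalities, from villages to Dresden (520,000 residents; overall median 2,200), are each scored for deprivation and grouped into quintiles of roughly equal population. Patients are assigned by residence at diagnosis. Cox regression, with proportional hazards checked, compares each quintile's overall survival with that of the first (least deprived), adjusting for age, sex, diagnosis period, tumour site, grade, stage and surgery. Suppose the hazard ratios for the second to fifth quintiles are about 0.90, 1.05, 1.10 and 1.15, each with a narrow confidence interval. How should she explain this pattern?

Let's imagine we report that slight deprivation protects patients, and we turn out to be wrong despite passing every model check. Where did we slip? Residual confounding by comorbidity could contribute to the upward trend, but it would not readily produce a reversal in just one quintile.

So we go back to how the quintiles were built. Each holds about 780,000 people, and Dresden's 520,000 share one score. Dresden therefore supplies two thirds of whichever quintile it enters. Anything particular to the city, such as access to specialist care, becomes an apparent effect of that deprivation level. Would that be enough? Roughly, a hazard ratio of 0.85 for Dresden and 1.02 for the remainder gives us 0.90. Checking proportional hazards cannot reveal this, and intervals that treat patients as independent will be too narrow.

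Our likeliest explanation is that Dresden sits in the second quintile and its better survival interrupts a modest gradient of worsening survival with deprivation. She should confirm its placement, then refit with Dresden excluded or given its own term, allowing for clustering by municipality. We would expect the second quintile to move to about 1 or slightly above, so she should not interpret 0.90 as a benefit of mild deprivation.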